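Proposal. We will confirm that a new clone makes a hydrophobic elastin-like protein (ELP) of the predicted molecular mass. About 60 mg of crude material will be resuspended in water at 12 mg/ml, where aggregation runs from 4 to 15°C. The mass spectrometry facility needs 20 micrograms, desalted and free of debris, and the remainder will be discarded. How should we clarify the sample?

Review. Any cold clarification here will catch the product as it starts to aggregate. Material in that condition is gradually depleted by centrifugation, probably because longer runs sediment more of its clusters. With a hydrophobic ELP, about a third may be gone after 30 minutes. When yield matters, the answer is a briefer spin, tried before urea, which at 4 M can abolish precipitation at practical temperatures.

That depletion may well happen here, but it cannot change your answer. You are asking for the mass of a molecule, which is the same however many others have pelleted. Even losing a third leaves some two thousand times what the facility needs. Use an ordinary 20- to 30-minute spin at 4°C and 17,000 g, desalt a portion of the supernatant, and submit it.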